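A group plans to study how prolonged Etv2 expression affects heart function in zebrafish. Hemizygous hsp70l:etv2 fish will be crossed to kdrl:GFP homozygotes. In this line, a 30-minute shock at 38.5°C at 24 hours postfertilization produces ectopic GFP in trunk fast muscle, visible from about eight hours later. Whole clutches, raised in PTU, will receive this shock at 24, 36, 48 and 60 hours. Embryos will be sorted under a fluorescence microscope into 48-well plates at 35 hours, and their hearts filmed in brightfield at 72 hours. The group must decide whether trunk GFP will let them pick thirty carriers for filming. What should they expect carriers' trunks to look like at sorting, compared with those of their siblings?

Every embryo from this cross inherits one copy of kdrl:GFP, and about half inherit hsp70l:etv2. All of them should therefore have green vessels, and sorting depends on seeing GFP somewhere it doesn't belong.

Although the protocol lists four shocks, the embryos will have received only the first by 35 hours. That is the same treatment, at the same age, already known to produce muscle GFP in this line. The signal should appear at about 32 hours, leaving three more hours for it to build. Whatever repeated Etv2 pulses later do to muscle or circulation cannot affect the sort, and GFP is stable enough that it should outlast the first pulse.

Heat also stresses the siblings and can shift development slightly, but without the transgene it should not switch on an endothelial reporter in muscle. A small delay in carriers should fit within the three-hour margin. PTU has effects beyond pigment, including on thyroid function, but there is no clear route from those to blocking this early response, and the reduced melanin will make the trunk easier to see. Yolk autofluorescence lies in the wrong place to be confused with muscle fibers.

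The 48-well plates will change how quickly the embryos warm during later shocks, but they enter those plates only after the signal has formed. The normal intersegmental vessels are the likeliest visual distraction. They form thin lines running dorsally between somites, whereas fast fibers are elongated cells running obliquely along the body within each somite.

I would expect carriers to show green fibers across the trunk muscle, possibly patchy, on top of the vascular pattern, while siblings show green vessels with dark muscle between them. They should go ahead and sort on trunk GFP at 35 hours, starting with about a hundred embryos so that thirty carriers remain after losses. As a precaution, they should take clear positives across the brightness range, since choosing only the brightest could favor severe heart effects. I am quite confident the two groups will be distinguishable.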